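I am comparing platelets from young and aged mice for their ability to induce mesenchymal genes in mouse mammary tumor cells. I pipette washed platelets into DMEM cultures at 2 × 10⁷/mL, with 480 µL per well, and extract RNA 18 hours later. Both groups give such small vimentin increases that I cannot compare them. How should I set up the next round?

Titrate EGTA into the wells just before the platelets go in. Calcium in DMEM may be activating both groups prematurely, shrinking their signals. Cover 0 to 3.5 mM in 0.5 mM steps. The likely optimum, 2 mM, approximately equals the calcium and takes 9.6 µL of 100 mM stock per 480 µL. Above 3 mM, induction may virtually disappear. Select the best induction that spares attachment, basal vimentin and the TGF-β response, then use that dose for both ages. Support is limited, so verify the gain against your EGTA-free wells.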